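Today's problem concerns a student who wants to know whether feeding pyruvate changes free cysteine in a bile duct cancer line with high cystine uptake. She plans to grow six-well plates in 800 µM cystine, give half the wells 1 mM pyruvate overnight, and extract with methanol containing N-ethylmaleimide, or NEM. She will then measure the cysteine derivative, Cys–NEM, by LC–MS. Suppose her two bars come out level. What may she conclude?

She may conclude that chemically available cysteine held steady. Free cysteine is still an open question.

In these cells, pyruvate binds cysteine as an adduct called 2MTDC, and NEM extraction depletes it. Added pyruvate raises 2MTDC and lowers 1DC and 3GC, cysteine's irreversible triose phosphate conjugates, yet Cys–NEM does not fall. Probably free cysteine drops while NEM collects both free and released cysteine. But pyruvate might instead drain the triose phosphates.

Normally I would tell you to match pyruvate. She can't, so she needs parallel wells. One set gets 80% methanol with 0.5 mM NEM and 2 mM ammonium formate, pH 7, for Cys–NEM. The other gets 500 µL of plain 80% methanol per well, for 2MTDC and triose phosphates. That second solvent keeps more adduct but cannot quantify cysteine.

She can measure the conjugates in either extract. For relative standards, she reacts 2.5 mM 3,3-D2-cysteine separately with 1 mM dihydroxyacetone phosphate, for 1DC, or glyceraldehyde-3-phosphate, for 3GC. She dilutes each in ten volumes of NEM solvent, then dilutes the 3GC solution 1:10 in the 1DC solution. Dried samples go into this mix at 40 µL per µL of cell volume, except for the plain extract reserved, unspiked, for 2MTDC and triose phosphates. She confirms peaks by retention time and MS/MS.

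Now comes the step her question depends on. She extracts both conditions with and without NEM, and takes a known amount of cysteine, pre-reacted with excess pyruvate, through both solvents. That reference lets her estimate NEM-labile 2MTDC as a share of Cys–NEM.

If the share is small, she keeps her usual assay. If it is substantial and differs between conditions, she reports 2MTDC separately. The conjugates aren't validated measures of free cysteine, and cells export them, so she should cite them only as support, and only if triose phosphates and export into spent medium hold steady.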